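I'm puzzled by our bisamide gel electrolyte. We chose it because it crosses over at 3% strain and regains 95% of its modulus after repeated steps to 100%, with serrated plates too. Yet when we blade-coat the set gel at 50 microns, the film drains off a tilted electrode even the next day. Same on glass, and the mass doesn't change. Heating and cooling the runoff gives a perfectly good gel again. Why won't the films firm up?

Most likely the blade damages the network far more than your recovery test does. At just 10 mm/s, a 50 micron gap gives 200 per second and accumulated strains of thousands of percent. Passing the crossover shows only that the gel flows. Oscillating at 100% can merely loosen junctions between intact fibres, whereas coating can break fibres or roll them into clumps that cannot reconnect. Heating dissolves and regrows them, which explains your good runoff.

To check, shear the gel steadily at your blade speed divided by the gap for a few seconds, then follow G′ at 0.1% strain for an hour. Also leave some unheated runoff in a sealed vial overnight. If both stay fluid or very weak, shear damage is the answer. If they recover, the film is probably too thin for the network, with the blade holding back clumps and passing mostly liquid, so try a 200 micron gap.

I would coat it as a hot solution, with the blade and electrode about 10 °C above the gel's melting point, then cool it level and covered. Alternatively, coat cold and briefly remelt the film in place. If your salt or solvent cannot tolerate that in the open, as with LiPF6 in volatile carbonates, melt and reset it in the sealed cell at the lowest workable temperature. Failing that, screen other gelators with steps to about 700% as well as 100%, using fresh samples and matched timings, and favour those that survive the larger step. The damaging strain varies between gels, so confirm recovery after steady shear at your coating rate.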